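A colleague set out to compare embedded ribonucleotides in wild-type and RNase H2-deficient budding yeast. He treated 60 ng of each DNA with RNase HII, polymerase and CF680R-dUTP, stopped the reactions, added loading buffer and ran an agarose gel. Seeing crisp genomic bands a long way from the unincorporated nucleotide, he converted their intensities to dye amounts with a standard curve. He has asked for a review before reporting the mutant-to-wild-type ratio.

The measurement needs repeating with one essential change: each stopped reaction should go through a P30 gel-filtration spin column before it reaches the gel.

CF680R-dUTP brings along fluorescent impurities that run where genomic DNA runs. A crisp band can therefore include dye the polymerase never incorporated, and the standard curve counts that light too. His present values are upper bounds, and his ratio is probably too small. As a matter of arithmetic, background equal to the true wild-type signal would turn a fivefold difference into (5 + 1)/(1 + 1), or threefold. The column holds back small molecules and lets the DNA through.

I recommend this order for the repeat.

1. Keep CF680R-dUTP, which suits inputs under 100 ng. Atto680-dUTP is an option at 100–500 ng, but some batches share the problem.
2. Digest and label in one tube, with a partner reaction lacking RNase HII for each strain.
3. Add controls lacking polymerase and lacking DNA, both with the full dye dose.
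4. Column-purify samples and controls, and run unpurified controls alongside for every new batch. The DNA-free lane exposes comigrating material, while the polymerase-free lane also shows anything sticking to DNA. If either remains appreciably fluorescent after cleanup, purify again.
5. Measure the DNA in each band, because column yields differ. Subtract the polymerase-free intensity, then divide by the in-gel calibration slope and by micrograms of DNA.
6. Subtract the value without RNase HII to exclude existing nicks, then form the strain ratio.
7. Verify that mutant and wild-type mixtures of constant total mass give a straight line.

He should report relative levels unless he has standards of known nick density, since one site can take several labels. The impurities are poorly characterized, so there is no established correction factor that could rescue the first gel.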